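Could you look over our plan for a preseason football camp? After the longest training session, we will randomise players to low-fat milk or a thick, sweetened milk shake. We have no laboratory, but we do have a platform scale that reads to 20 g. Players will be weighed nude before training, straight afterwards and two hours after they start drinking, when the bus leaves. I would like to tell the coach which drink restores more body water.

Most people would first compare the percentage of lost mass regained at two hours. However, the scale also weighs fluid lying unabsorbed in the bowel. After hard training, a concentrated milk drink can be malabsorbed even by players with no known lactose intolerance. They may pass little urine, look well restored, and lose the water as diarrhoea at home. Randomisation cannot balance a loss caused by the drink itself.

Your most useful changes are to delay the bus and weigh toilet losses.

1. Serve meals low in fermentable carbohydrate the day before.
2. Calculate each drink's water as mass minus solids, and add water from anything else consumed. Note lactose content and carbohydrate per kilogram.
3. Observe players for at least four hours, because bowel symptoms can peak at three to four hours. Collect all urine.
4. For every bowel movement, have the player empty the bladder into the bottle, then weigh him before and after defecation. Note consistency, and enter zero for players who pass nothing.
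5. Log gut symptoms at baseline and every 30 minutes, with breath hydrogen if you can borrow a meter. A rise above 10–20 ppm suggests malabsorption but does not measure lost water. Ask next morning about diarrhoea.
6. From water consumed, subtract urine, stool water, and estimated sweat and respiratory losses during recovery. Do this with stool water at both 75% and 90% of stool mass.
7. Compare the groups, showing every player. If possible, repeat with drinks swapped and compare each player with himself.
8. Check the balance against final nude mass, and against plasma osmolality and volume if blood sampling becomes available.

Name a winner only if it holds at both stool water values. The evidence here is limited, and the shake may still do well once its losses are counted.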